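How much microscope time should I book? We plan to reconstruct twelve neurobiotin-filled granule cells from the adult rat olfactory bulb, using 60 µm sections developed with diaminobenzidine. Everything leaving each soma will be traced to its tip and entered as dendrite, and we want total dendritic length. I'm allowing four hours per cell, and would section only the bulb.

Best answer. A default label can upset a schedule, because anything unexpected gets absorbed into it and may need retracing later. Vasopressin magnocellular neurons are a good example. They can send out several axon-like processes, so calling everything after the first axon a dendrite inflates the dendritic total and hides distant projections. With them, you would budget for classifying each process by its whole course, well outside the nucleus.

That mistake requires an axon that could be misfiled, however, and olfactory bulb granule cells have none. They release transmitter from their dendrites, and their arbors stay within the bulb. Your default label is therefore correct, and there is no distant projection to pursue. At your pace, book 48 hours, section the bulb alone, and enter the processes as dendrites.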